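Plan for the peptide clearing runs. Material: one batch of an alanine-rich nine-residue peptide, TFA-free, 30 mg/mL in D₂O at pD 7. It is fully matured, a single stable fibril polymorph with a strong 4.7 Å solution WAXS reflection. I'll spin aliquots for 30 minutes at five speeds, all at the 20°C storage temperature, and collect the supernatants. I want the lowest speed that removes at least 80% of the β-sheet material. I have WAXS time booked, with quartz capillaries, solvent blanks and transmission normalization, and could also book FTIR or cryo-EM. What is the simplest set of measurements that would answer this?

The quantity I need is a ratio: β-sheet left in each supernatant over β-sheet in the unspun material. The area of the 4.7 Å reflection should supply that, provided a given mass of sheet scatters equally before and after spinning. This would fail if I were preferentially pelleting one polymorph, or if assembly were still going on. With one mature, stable form held at its storage temperature, I should mainly be sorting fibrils by length and bundling, which hardly affects scattering at the strand spacing.

Could I be missing sheets too small to diffract well? FTIR would be more sensitive to those, and TFA-free peptide in D₂O suits it nicely. But nothing suggests an oligomer population in this batch, and it would have to be substantial to move a 20% cutoff. Dissolved monomer contributes only broad background, which I can fit beneath the peak. Cryo-EM would show what remains without telling me its mass fraction.

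The dense solvent also deserves a thought. D₂O reduces the buoyant mass and raises the viscosity, and at 30 mg/mL entangled fibrils may sediment reluctantly. Those effects shift the speed required, which is exactly what I am measuring. As for sensitivity, a fifth of a strong reflection should be readily measurable with matched blanks and transmission normalization.

That leaves orientation. Treating peak area as concentration assumes a randomly oriented sample, whereas long fibrils can align as they enter a capillary, probably more in the concentrated stock than in the supernatants. Full azimuthal averaging reduces that bias, though it cannot remove strong alignment entirely. Fortunately, any arcs will be visible in the images I am already collecting.

I'll use WAXS alone on the unspun sample and five supernatants, checking that the rings are even and reloading gently if they are not. The answer is the lowest speed whose background-subtracted peak area is at most 20% of the unspun value. I'm confident enough to leave FTIR and cryo-EM unbooked.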